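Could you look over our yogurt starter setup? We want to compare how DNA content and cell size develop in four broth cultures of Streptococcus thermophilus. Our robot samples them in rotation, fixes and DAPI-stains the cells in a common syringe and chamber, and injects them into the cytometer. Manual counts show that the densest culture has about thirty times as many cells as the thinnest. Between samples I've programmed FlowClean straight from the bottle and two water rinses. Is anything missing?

Each sample in a shared staining path incubates with whatever the last cycle left behind, which can include both cells and cleaner. FlowClean contains protease and detergent, which probably explains why neat and 10% solutions can distort DAPI fingerprints despite two rinses. Full strength also clears cells little better than water.

1. Replace your wash with 1% FlowClean, made from 2 mL cleaner and 198 mL ultrapure water.
2. Send it through everything the sample touches, including the cytometer connection, after each measurement. Keep both ultrapure water rinses.
3. Process about ten alternating pairs of culture and water, staining both. Divide each blank's cell concentration by that of the preceding culture and multiply by 100. Expect around 1–4%, and don't hold out for 0.1%.
4. Confirm that DAPI versus forward-scatter patterns match manual and water-washed preparations within replicate variation. Support for this dilution is limited, and your starter may behave differently.

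Watch your thinnest culture especially. When it follows one thirty times denser, leftover cells could rival its own.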